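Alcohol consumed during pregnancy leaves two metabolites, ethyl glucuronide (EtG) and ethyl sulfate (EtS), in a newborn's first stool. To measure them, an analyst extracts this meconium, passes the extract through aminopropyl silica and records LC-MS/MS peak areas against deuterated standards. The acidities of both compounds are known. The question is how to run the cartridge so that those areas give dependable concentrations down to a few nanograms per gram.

Most people would start with ammonia in methanol, reasoning that base neutralizes the sorbent's amines and releases both anions. With standards, this works almost completely. However, a peak area reflects the amount recovered multiplied by its ionization efficiency, plus any overlapping signal. Meconium components released by the same eluent can alter both of the latter terms. Methanol with 5% formic acid likewise releases impurities alongside EtG.

We therefore need selectivity beyond charge. Replacing methanol with acetonitrile supplies it, because ammonia now releases EtS while EtG and the impurities remain, plausibly held by hydrophilic interactions. Acid strength then separates what is left. After the ammonia step, 1% formic acid in methanol moves the impurities, whereas EtG comes off at 3%. These properties fix the order.

1. Homogenize 200 mg meconium and deuterated standards in 0.5 mL methanol, add 1 mL acetonitrile, and centrifuge. Halving the acetonitrile can cost about half the analyte.
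2. Condition a 100 mg cartridge with 1 mL each of methanol and 1% aqueous formic acid.
3. Load, wash with 1 mL methanol, and apply vacuum for 3 minutes.
4. Collect EtS with 1 mL of fresh 5:95 ammonium hydroxide (25% stock)/acetonitrile.
5. Discard washes of 1 mL fresh 1% formic acid in methanol and 1 mL methanol, then dry for 3 minutes.
6. Collect EtG with 1 mL of fresh 3% formic acid in methanol.
7. Evaporate each fraction alone under nitrogen at 50 °C, because together they form ammonium formate, which suppresses ionization.
8. Combine the residues in 100 µL of 0.1% aqueous formic acid.

The remaining matrix effect is 100 × (B/A − 1), where B is the response of blank extract spiked after cleanup and A is the response in solvent. It can exceed ±20%, so calibrate in matrix. The gain in cleanliness has not been quantified, so confirm the separation by assaying all fractions from spiked meconium.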